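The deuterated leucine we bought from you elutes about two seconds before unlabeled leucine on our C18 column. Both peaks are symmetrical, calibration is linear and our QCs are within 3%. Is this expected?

Yes, this is the normal deuterium isotope effect. Deuterated compounds interact slightly less strongly with C18, so they often elute a few seconds early, and the gap tends to grow with the number of deuteriums. With symmetrical peaks, linear calibration and QCs within 3%, you can carry on with the method as it is.

Just make sure the acquisition and integration windows cover both peaks fully, and use the labeled compound's own retention time in your processing method.

If you later move to a different sample matrix, repeat your usual matrix effect check, since slightly separated peaks can experience different ion suppression. Should that ever cause a bias, carbon-13 labeled leucine coelutes essentially exactly, but nothing in your results calls for switching.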